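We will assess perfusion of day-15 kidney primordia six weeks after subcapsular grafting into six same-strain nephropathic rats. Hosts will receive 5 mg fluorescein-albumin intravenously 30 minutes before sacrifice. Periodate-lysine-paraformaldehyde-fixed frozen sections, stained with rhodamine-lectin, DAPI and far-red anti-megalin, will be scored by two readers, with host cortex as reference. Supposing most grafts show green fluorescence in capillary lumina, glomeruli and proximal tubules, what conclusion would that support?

Let's trace the albumin. We put it into a host vein, so reaching graft capillary lumina within 30 minutes requires a connection to the host circulation. From there, some can cross the glomerular filter and be taken up by megalin-positive proximal cells.

Could the green be the tissue's own? Fixed kidney does autofluoresce, especially in proximal tubules, and our host cortex also receives tracer, so it isn't a negative control. But 5 mg in roughly 10 mL of plasma gives about 0.5 mg/mL, or several micromolar albumin carrying at least as much dye. That should be bright against the background in mildly fixed frozen sections. To fool us about perfusion, autofluorescence would have to fill vascular lumina and glomerular loops at similar intensity, which is unlikely. It matters more for faint tubular granules, where a section from an uninjected graft, or a spectral check, would set the baseline.

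Could we be looking at host nephrons? Nephropathic kidneys leak albumin and load their tubules with it, and none of our stains distinguishes donor from host. However, a primordium grown for six weeks normally forms a recognisable mass under the capsule, so this ambiguity should be confined to the boundary, which we can leave unscored.

We would therefore conclude that most grafts are vascularised and perfused from the host circulation. Clear apical puncta above background in megalin-positive cells would also support glomerular filtration and proximal reabsorption in at least some graft nephrons. That would not establish normal barrier selectivity, urine drainage or a useful contribution to clearance, but the perfusion conclusion stands.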